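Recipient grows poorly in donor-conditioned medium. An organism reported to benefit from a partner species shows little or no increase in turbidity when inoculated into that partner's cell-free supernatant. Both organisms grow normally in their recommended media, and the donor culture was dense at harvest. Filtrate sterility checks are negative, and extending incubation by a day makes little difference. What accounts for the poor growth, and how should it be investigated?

The likeliest explanation is that the dense donor culture used up the nutrients and, if fermentative, acidified the medium, masking any benefit. Measure the filtrate's pH first, and check that the recipient can grow in fresh donor medium, since growth in its own recipe doesn't establish that.

One experiment separates the main causes. Compare untreated filtrate with filtrate that has been adjusted to the recipient's preferred pH, replenished with concentrated nutrients, or both, refiltering after adjustment. Include both fresh media, plus 10, 25 and 50% filtrate in recipient medium with matching water dilutions. For anaerobes, reduce everything beforehand because filtration introduces oxygen.

Rescue by pH adjustment indicates acidity, while rescue by nutrients indicates depletion. Growth below the matching water control at the same pH suggests an inhibitor, so use less filtrate or harvest earlier. If fresh donor medium also fails, find a base that supports both organisms.

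Should growth recover without any benefit, try a medium lacking the suspected shared nutrient, since rich media can hide cross-feeding. Check that your exact donor strain secretes that nutrient, and switch to a confirmed producer if not, since even a type strain can lose a pathway and still grow well. Then compare direct coculture with culture across a membrane, counting the recipient by selective plating or qPCR. A benefit in both suggests continuous exchange or an unstable factor, while a benefit only in mixed culture suggests a need for close contact.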